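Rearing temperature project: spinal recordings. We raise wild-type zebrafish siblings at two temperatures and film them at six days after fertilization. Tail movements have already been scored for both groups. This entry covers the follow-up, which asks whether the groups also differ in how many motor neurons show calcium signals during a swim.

1. Dissolve 50 µg Calcium Green-1 AM in 20 µL Pluronic F-127:DMSO (1:4) to aid dispersal, then dilute 1:50 in Ringer's.
2. Anesthetize and skin both midbody sides. Spare the muscle, because uncovering nerves risks severing the axons thought to admit dye.
3. Soak for one full hour in darkness, since less may leave somata dim, then wash.
4. Expect over four-fifths of nearby motor neurons labeled, around 5% stray cells and faint sensory loading. These provisional figures come from substituting Rhod-2, so verify both groups using Rhod-2 in a motor neuron GFP line.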